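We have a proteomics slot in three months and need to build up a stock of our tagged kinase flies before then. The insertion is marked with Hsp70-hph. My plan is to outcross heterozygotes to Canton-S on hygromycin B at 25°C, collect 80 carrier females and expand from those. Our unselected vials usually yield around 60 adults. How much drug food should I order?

Your usual yield suggests 15 carrier females per vial, but that assumes carriers tolerate the drug. Without induction, Hsp70-hph may protect them poorly, and reducing the dose risks admitting non-carriers.

Build heat shock into the plan. Start three pairs per vial at 25°C. On days 1, 3, 5 and 7, stand the vials three-quarters deep in 37°C water for 30 minutes, returning them to 25°C each time. Then remove the parents and collect through day 21.

Before ordering in bulk, run the cross and plain Canton-S over a dose series including vehicle, both heated and unheated, with four vials per condition. This matters because insertion sites differ and the hygromycin evidence comes from just one. Take the lowest dose that eliminates Canton-S without appreciably harming carriers. Your cross should yield about half as many adults as equally heated vehicle vials, all carriers by PCR.

The number of vials needed is 80 ÷ (heated vehicle yield × 0.25 × fraction of carriers surviving). Add spares for infertile crosses, and rear the proteomics flies without drug or heat.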